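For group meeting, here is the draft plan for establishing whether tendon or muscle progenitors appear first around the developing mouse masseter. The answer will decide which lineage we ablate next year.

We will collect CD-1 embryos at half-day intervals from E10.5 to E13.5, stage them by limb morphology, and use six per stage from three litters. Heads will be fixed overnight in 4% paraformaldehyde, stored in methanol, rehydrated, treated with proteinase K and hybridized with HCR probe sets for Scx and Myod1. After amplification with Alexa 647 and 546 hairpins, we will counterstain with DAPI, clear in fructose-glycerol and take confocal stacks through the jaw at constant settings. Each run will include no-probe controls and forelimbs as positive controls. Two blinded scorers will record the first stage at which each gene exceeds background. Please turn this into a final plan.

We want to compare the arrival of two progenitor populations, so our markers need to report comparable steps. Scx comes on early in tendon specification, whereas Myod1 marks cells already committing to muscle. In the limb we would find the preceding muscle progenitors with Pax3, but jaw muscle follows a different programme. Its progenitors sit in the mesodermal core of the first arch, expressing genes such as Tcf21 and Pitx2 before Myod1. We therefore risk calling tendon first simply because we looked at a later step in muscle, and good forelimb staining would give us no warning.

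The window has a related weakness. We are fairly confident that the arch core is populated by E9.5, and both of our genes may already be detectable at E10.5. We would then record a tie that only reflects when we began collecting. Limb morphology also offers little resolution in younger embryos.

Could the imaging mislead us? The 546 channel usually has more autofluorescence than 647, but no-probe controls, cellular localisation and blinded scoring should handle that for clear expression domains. The first expression will be faint, though, so would this preparation show it in the jaw itself? None of our controls tests that. Experimental evidence points to something that cannot be inferred from the protocol: intact jaws can look negative for Scx at stages when fresh-frozen sections show it, despite stained limbs. The support is narrow and the cause unsettled, but the delay could create a false muscle lead. Comparing sectioned and intact littermates around E11.5 would reveal it.

Our final plan is to score every stage on serial fresh-frozen sections through the first arch, fixed on the slide and hybridized for Scx, Myod1 and Tcf21. We will extend collection to E9.0 with somite staging, retaining six embryos per stage, no-probe controls and blinded scorers. Whole mounts will serve only for anatomy. We will report the earliest reproducible detection on sections, treat a positive youngest stage as an upper bound, and call simultaneous appearances unresolved.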